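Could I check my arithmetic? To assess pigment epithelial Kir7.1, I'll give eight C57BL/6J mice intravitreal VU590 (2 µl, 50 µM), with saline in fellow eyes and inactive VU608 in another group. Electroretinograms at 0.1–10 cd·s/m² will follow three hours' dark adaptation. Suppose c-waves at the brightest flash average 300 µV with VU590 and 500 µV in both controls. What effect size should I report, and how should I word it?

I get 500 minus 300, or 200 µV, and dividing by the control value gives 40%. Before wording that, I want to check that the dose makes sense. Two microlitres at 50 µM delivers 100 pmol. With roughly 5 µl of mouse vitreous, that gives about 14 µM after mixing, falling as it spreads and clears. Half-maximal Kir7.1 inhibition takes roughly 8 µM, so partial block is plausible. The injection is large for a mouse eye, but volume-matched controls share that disturbance. Three hours also allows ample dark adaptation for this comparison.

I next wonder about the drug crossing the neural retina first. The c-wave combines a positive pigment epithelial response with a negative Müller cell response, both driven by the light-evoked fall in subretinal potassium. Müller cells depend mainly on Kir4.1, which VU590 largely spares at these concentrations, and blocking their contribution would enlarge the c-wave. The drug's other well-known target, Kir1.1, is chiefly renal. To explain the whole loss through photoreceptors, I would need a substantial reduction in their light response, roughly comparable to the 40% observed. I have no particular reason to expect that from direct drug action, and the a-waves in the same recordings provide a check. VU608 also makes a nonspecific chemical effect less likely.

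I would report: "Intravitreal VU590 reduced mean c-wave amplitude at 10 cd·s/m² by 200 µV, or 40%, relative to saline-injected fellow eyes (300 versus 500 µV; eight mice), while VU608-treated eyes averaged 500 µV, consistent with inhibition of pigment epithelial Kir7.1." I would add the confidence interval from the paired eye differences. The 40% describes c-wave amplitude, which is a summed voltage and does not directly measure the fraction of channels blocked.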